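Proteins often rely on their surroundings to hold them in a productive arrangement, so testing them in isolation can hide real abilities.

In yeast two-hybrid assays, binding between two proteins switches on a nuclear reporter. Cutting off a membrane anchor seems a sensible way to help them get there, but can abolish real binding, possibly because that region supplies contacts or alignment. The negative then reflects how the test was built.

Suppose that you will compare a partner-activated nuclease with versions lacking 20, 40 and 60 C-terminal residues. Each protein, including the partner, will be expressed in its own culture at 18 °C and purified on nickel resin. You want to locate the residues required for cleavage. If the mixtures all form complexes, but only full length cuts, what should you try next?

The support removed here is the partner, which is missing while the nuclease folds. As with the anchorless protein, a negative may come from the preparation, and would make the required region look too long. Here, though, the deletions are the question, so keep them and change when the partner arrives.

Co-expression can yield an active truncation where mixing yields a bound but inactive one, probably because the partner prevents aggregation. The evidence is narrow, but a working full-length mixture cannot rule it out.

1. Co-express all four constructs with the partner, tagging the nuclease N-terminally.
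2. Capture through that tag and gel filter, discarding aggregates.
3. Assay equal enzyme concentrations with saturating partner, including partner alone and a co-expressed catalytically dead mutant.
4. Normalise to co-expressed full length, and score any rescued deletion's missing residues as unnecessary for catalysis.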